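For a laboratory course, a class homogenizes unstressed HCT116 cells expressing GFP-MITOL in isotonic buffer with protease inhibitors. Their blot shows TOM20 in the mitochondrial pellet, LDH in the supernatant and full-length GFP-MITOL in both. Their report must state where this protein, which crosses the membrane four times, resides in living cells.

Question 1. Does the blot prove that some MITOL is cytosolic?

Answer. No. Even with four membrane crossings, much MITOL can detach during preparation while TOM20 stays put.

Question 2. How should the class repeat the experiment?

Answer. They should lyse on ice with 10 µM NMS-873 to inhibit p97/VCP, the suspected extractor. They should then clear nuclei, spin at 3,000 × g followed by 100,000 × g, and blot both pellets and the remaining supernatant.

Question 3. What still needs checking?

Answer. The drug's benefit apart from the spins is unproven, so they need a matched vehicle sample, plus images of intact cells to confirm location.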